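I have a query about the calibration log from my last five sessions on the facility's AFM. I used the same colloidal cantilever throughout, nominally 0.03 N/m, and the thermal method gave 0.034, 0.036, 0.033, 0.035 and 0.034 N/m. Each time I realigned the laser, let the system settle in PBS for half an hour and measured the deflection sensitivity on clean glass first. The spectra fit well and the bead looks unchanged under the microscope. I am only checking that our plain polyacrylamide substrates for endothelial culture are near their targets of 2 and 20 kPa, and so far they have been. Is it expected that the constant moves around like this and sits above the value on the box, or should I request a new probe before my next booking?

Yes, both are expected, and you should keep the probe. Your values average 0.0344 N/m with a standard deviation of about 3%, which is good repeatability for thermal calibration in liquid. Small differences in measured deflection sensitivity easily account for that scatter.

Being 15% above the box value is also ordinary. That figure is nominal, and stiffness scales with thickness cubed, so a lever just 5% thicker would explain it.

Carry on with the same routine at your next booking. It is more than adequate for checking 2 and 20 kPa gels.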